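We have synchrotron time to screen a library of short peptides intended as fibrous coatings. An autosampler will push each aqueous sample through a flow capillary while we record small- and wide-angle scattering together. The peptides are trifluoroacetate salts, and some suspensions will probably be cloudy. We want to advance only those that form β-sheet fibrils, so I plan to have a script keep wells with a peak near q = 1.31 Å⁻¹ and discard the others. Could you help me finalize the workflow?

Let the script accept candidates on that peak, but have it hold any fibrillar sample that lacks it. On laboratory instruments, capped semenogelin I fragments of about 7–9 residues can form β-sheet fibrils with a 6 Å peak and no apparent 4.8 Å reflection. Your peptides and instrument differ, so treat this as a reason to check your rejects. A brighter beam may reveal a weak peak, but reflections also depend on the whole lattice.

1. Subtract buffer and convert peak positions with d = 2π/q. Your target corresponds to 4.8 Å, and a peak near 1.05 Å⁻¹ corresponds to 6 Å.

2. Establish fibrils from the small-angle curves, using cryo-electron microscopy where needed. Neither gives secondary structure, but they tell you which wells to hold.

3. Exchange the held peptides to chloride, because trifluoroacetate obscures the amide I infrared region. Reserve a later scattering session for them.

4. Make one D₂O preparation of each and split it for infrared and wide-angle scattering on the same day. This is the step to protect in your schedule. Comparing a new infrared sample with the original screen would mix changes in solvent, counterion and age, any of which could alter structure.

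5. Make sure aggregates reach the beam, since cloudy material can settle in a well or lodge in tubing. Load a static capillary if necessary.

6. Read a strong, narrow band near 1620 cm⁻¹ as β-sheet, even beside signals at 1640–1660 cm⁻¹. Less extended sheets can absorb at 1630–1635 cm⁻¹.

7. Inspect the repeat scattering. If the 4.8 Å peak now appears, suspect preparation or weak signal as the reason the screen missed it. Label any 6 Å peak as possible sheet stacking only, because another spacing or crystalline form could account for it.

Advance every candidate with fibrils and the infrared band, recording those that still lack the strand peak as β-sheet fibrils with no detectable 4.8 Å reflection.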